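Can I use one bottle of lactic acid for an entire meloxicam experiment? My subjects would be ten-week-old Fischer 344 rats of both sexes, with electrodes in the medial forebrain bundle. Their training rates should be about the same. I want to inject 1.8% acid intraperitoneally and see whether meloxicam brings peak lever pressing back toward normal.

Your drug signal arises when acid lowers peak pressing and meloxicam restores it. In young Fischer 344 rats, 1.8% supplies that drop in females but not males. Males drop at 5.4%, but avoid that in females, where sparse evidence points to weeks of depression. Findings vary between labs, so check yours: give each sex saline, 0.9% and 1.8% on separate days, rising gradually if necessary and confirming return to original baselines between tests. If one strength lowers both sexes similarly, partially and reversibly, use one bottle. Otherwise, try a strength for each sex, matched by effect, and analyze them separately.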